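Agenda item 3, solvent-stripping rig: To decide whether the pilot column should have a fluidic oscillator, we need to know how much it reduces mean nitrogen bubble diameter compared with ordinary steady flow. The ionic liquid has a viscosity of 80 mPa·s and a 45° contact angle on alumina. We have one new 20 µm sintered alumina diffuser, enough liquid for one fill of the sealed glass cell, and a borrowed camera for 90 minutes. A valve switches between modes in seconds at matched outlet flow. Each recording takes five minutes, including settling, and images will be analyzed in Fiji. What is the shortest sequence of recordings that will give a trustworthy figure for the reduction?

The camera records bubbles from one diffuser with a particular history, whereas the pilot decision compares a column that has an oscillator with one that never has. Alternating modes is the usual protection against drift, but it assumes that switching the valve back also restores the diffuser.

That may not happen here. At a 45° contact angle, liquid soaks into the alumina, and gas must push it out before a pore can bubble. Assuming a surface tension near 40 mN/m, opening a 20 µm pore takes roughly 6 kPa. Pressure pulses can open pores that steady flow leaves flooded. Even at 80 mPa·s, idle pores should refill within seconds to a minute, but a pore still carrying gas can stay open below its opening pressure. Later steady recordings could therefore inherit some of the oscillator's effect, and averaging them in would distort the reduction.

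With only one diffuser, the steady baseline must come first. Two consecutive recordings show how much it changes unaided. An oscillated recording then supplies the comparison, and a second shows whether that value holds. A final steady recording shows whether the effect reverses. If it does, drift is an unlikely explanation for the reduction.

Other concerns matter less. The sealed cell limits water uptake that would change viscosity, and matched outlet flow rules out smaller bubbles caused simply by less gas. The opening pair should expose appreciable warming or initial wetting changes. Each recording should contain plenty of bubbles, although agreement between recordings is the better guide to precision.

Record steady, steady, oscillated, oscillated, steady, taking 25 minutes. Keep the oscillator off until the third recording, including during setup. Calculate the percentage reduction from the first two pairs, and report the last recording separately as a reversibility check, because carryover is a plausible but unproven risk. I am fairly confident this will give a sound figure for this diffuser.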